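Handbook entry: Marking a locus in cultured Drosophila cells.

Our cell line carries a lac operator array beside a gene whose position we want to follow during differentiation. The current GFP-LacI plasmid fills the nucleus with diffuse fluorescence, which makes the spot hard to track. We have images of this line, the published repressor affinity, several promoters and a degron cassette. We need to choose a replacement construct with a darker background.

Most people would first add the degron, expecting such a tight binder to stay on its operators. However, destroying a bound molecule empties its site, so Kd,app = (koff + kdeg)/kon, using the dissociation, degradation and association rate constants. Because LacI dissociates slowly, degradation can dominate its loss from DNA.

1. Express stable LacI from a weak promoter, because this lowers background without adding a route off the DNA. In yeast, a degron can cost roughly 15-fold in spot brightness at equal background.
2. Put GFP at the C-terminus, away from the DNA-binding domain, and use symmetric operators in new arrays. Each improves binding severalfold in yeast.
3. Image a range of expression levels with identical settings, including unlabelled cells to correct for autofluorescence.
4. Plot background-subtracted spot intensity against nuclear background separately for each protein, since equal free concentrations need not give equal occupancy.
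5. Choose the lowest expression near the plateau, because further protein adds only background.

The yeast figure rests on one degron, which might also hinder binding directly, so measure the ratio in fly cells.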